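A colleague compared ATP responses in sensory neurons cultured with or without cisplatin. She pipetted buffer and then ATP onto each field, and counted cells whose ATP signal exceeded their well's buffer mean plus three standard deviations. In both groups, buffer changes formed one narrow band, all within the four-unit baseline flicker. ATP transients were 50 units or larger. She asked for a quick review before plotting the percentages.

Keep the cutoffs and plot the percentages. A buffer-derived cutoff becomes misleading when pretreatment makes some cells respond to the addition itself, because those real signals raise the mean and SD enough to exclude agonist responders. That calls for capping it at a fixed noise boundary. Here, however, every buffer change stays within baseline flicker, including after cisplatin. The control is measuring noise, and its mean plus three SD falls far below the ATP transients. A cap would add nothing useful, so her counts can stand.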